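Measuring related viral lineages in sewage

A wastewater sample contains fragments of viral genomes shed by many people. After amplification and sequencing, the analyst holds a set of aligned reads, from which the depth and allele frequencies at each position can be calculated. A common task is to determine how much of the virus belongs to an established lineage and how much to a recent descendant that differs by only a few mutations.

Most analysts first fit the frequencies as a mixture of barcodes, one for each lineage. This serves for broad, well-separated groups. Among close relatives, however, circulating genomes carry extra mutations, sometimes a neighbor's, and the fit accommodates them by transferring abundance or inventing minor lineages. Because the references are mismatched, deeper sequencing merely tightens the bootstrap interval around a biased value.

The better unit is the haplotype, an individual genome drawn from a complete, current mutation-annotated tree. WEPP places reads on that tree by parsimony, selects up to 300 well-supported nodes and expands them to about 5,000 candidates. It then finds proportions that minimize the sum of depth × |observed frequency − predicted frequency|. Haplotypes under 0.5% are merged into their nearest candidate, rarest first. Neighbors within two mutations of the survivors are added, and fitting repeats until stable, for at most ten rounds.

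Lineage totals are calculated last, by summing haplotypes into nonoverlapping groups. Groups that share indistinguishable haplotypes must be pooled, and the advantage may diminish where the tree omits circulating diversity.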